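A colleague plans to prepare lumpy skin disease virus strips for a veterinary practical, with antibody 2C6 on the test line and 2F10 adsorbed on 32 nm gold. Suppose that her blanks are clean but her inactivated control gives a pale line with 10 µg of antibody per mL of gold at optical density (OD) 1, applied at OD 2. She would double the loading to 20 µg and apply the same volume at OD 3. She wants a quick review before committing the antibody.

An increase like this deserves a second look when a single monoclonal sits on both the membrane and the gold. With 2F10 in both positions, lumpy skin disease virus strips lose signal as conjugate goes from OD 0.5 to 2, and heavier coating weakens them too. Results with single-clone strips differ between labs, so such a design needs its loading and OD checked in both directions.

Her test line, however, is 2C6, which binds a different epitope from 2F10. This exact pair generally gains signal as loading and OD rise, and her proposed settings are its established working recipe. She also has the antibodies the right way round, since 2C6 on the gold gives strong nonspecific signal. There is no reason to send her looking for a stronger line at lower doses.

The plan is approved as written. She should coat at 20 µg per mL of OD 1 gold, apply it at OD 3, and run her usual blank and weak positive with the batch.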